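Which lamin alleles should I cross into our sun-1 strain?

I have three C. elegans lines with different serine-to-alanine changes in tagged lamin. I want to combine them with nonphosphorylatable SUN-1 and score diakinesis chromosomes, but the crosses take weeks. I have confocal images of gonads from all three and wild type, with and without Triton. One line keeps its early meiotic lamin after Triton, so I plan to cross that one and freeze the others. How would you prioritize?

Go back to your no-Triton images before freezing anything. Your shortlist favors severe alleles. A milder one can retain enough phosphorylation to wash out normally while failing to shift lamin into the nuclear interior, and it could still disturb chromosomes once SUN-1 is also compromised.

1. In untreated gonads, outline the rim and interior of mitotic and crescent-shaped transition-zone nuclei, each in a single plane through its middle.
2. Subtract background from both mean intensities, then divide rim by interior.
3. Divide each gonad's average transition-zone ratio by its average mitotic ratio.
4. Test these scores directly against identically tagged wild type, with one value per gonad.

Wild type should score below 1. Cross any line that has moved convincingly toward 1, along with your resistant line. A raised score with normal washout suggests that those sites share the job with others.

There is no accepted threshold, as few alleles have been examined this way, so let your gonad-to-gonad scatter tell you whether you need more images. Don't use plate health as a tiebreaker, because worms with poor loosening can be viable.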